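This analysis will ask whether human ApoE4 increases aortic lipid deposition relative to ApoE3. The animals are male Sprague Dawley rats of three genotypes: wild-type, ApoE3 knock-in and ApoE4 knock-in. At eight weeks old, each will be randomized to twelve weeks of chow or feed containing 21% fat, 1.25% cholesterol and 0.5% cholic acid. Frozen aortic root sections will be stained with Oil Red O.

Feeding will proceed as proposed. This diet can be fatal within about two weeks when rats lack ApoE or carry ApoE2, probably because lipoprotein clearance fails. Neither genotype is enrolled, and all three used here can tolerate it for months. Experience varies among laboratories, so staff should confirm tolerance through routine health checks.

Each rat's outcome will be plaque as a percentage of root area, averaged over ten sections about 180 µm apart. We will fit genotype, diet and their interaction, with ApoE4 versus ApoE3 as the primary contrast.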